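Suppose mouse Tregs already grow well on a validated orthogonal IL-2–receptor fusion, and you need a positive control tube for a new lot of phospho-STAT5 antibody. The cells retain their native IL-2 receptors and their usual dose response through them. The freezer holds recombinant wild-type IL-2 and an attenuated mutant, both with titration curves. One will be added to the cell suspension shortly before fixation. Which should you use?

Most people would reach for the potent wild-type protein, and following the signal back to its source shows that they are right.

The antibody reports phosphorylated STAT5, which accumulates when IL-2 engages its receptor. For free cytokine at concentration C, a simple approximation is signal = baseline + span × C / (C + EC50). The fusion contributes to the baseline. A positive control should approach the plateau, which requires C to be well above EC50. The protein with the lower EC50 gets there at a lower concentration.

When would this reasoning fail? It cannot rank ligands that are to be built into a receptor fusion, because the curve describes free protein. There, a weak orthogonal IL-2 can sustain mouse Tregs better than a potent one, for reasons still unknown, and candidates must be compared as fusions.

Here the fusion is already chosen. The reagent being selected arrives in solution and acts on receptors that respond normally, so its curve applies. Use wild-type IL-2 at a concentration on the plateau of its titration.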